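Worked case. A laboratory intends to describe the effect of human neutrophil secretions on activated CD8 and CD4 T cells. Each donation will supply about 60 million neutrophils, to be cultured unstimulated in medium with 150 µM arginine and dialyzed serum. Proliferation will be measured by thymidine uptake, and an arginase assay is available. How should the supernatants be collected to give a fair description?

The aim speaks of "the effect", as though conditioned medium were one fixed reagent. Yet medium changes both by what cells add and by what their enzymes remove. If addition is rapid, removal is slow, and the two have contrary consequences, no single collection represents the whole.

In this system the addition is a stimulatory factor smaller than about 3 kDa, and the removal is the destruction of arginine by arginase. A laboratory that sampled only on the first day would call neutrophils stimulatory, and one that sampled only on the third would call them suppressive. The enzyme assay could read high for both.

Conditioning time must therefore be a variable in the design. The stimulant appears in minutes and still prevails at 24 hours, whereas depletion wins at about 48 to 72 hours. Collect separate wells at 30 minutes and 24, 48 and 72 hours, using 0.25, 1.25 and 5 million cells/ml, since the sparsest cultures may never become suppressive. Prepare each with and without 1 mM nor-NOHA from the beginning, and include inhibitor-only and arginine-free controls. Activate the T cells for 48 hours, pulse for 16, and divide by the donor's activated medium control. Plot both arms against conditioning time, and report where the uninhibited curve drops below one.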